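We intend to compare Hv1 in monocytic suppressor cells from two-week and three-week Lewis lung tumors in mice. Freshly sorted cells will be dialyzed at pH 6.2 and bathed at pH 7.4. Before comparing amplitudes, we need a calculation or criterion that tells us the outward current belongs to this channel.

The usual criterion is tail reversal near the Nernst potential, here −59 × 1.2 ≈ −71 mV, but it looks for the signal where the signal is weakest.

Open-channel current scales approximately with distance from reversal. At +145 mV, that distance is 216 mV. Supposing a cell passes 80 pA there, a tail 15 mV from reversal would start at only 80 × 15/216, or about 6 pA, and then decay. Such tails may be unreadable, which a few pilot cells will show.

If so, measure at the favorable voltage. Ramp from −60 to +150 mV for two seconds. Channels are shut between −60 and −30 mV, so a line L(V) fitted there estimates that sweep's leak. Calculate S = I(+145) − L(+145) for each sweep, and average two or three.

Because outside acid shifts Hv1 opening positive, S should fall at pH 6.4, 6.2 and 5.7 and rebound at 7.4. A final application of 200 µM ClGBI should leave about S/4. Use these two tests for both tumor ages, recording selectivity as unmeasured.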